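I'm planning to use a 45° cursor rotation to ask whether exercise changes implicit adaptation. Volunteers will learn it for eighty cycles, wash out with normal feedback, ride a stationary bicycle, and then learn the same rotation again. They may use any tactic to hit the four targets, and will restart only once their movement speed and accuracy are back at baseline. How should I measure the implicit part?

Most people would worry about tired, sloppy reaching, but your restart criterion addresses that.

I would focus on the unwanted process that will be much stronger in one condition. Simply suppressing such a process tends to leave some behind, which is then credited to whatever you meant to measure. Geneticists meet a similar pattern in Ai65F mice, whose supposedly blocked fluorescent reporter lights up certain vessels, for unknown reasons, and suggests gene expression there.

Your unwanted process is aiming, which volunteers will recall rapidly after the ride. If you interleave "drop your strategy" probes, some will probably persist, and exercise could appear to improve implicit adaptation that was actually unchanged or reduced.

So avoid switching from trial to trial. Have volunteers report their aim before every reach in both exposures, always trying to hit the target, and calculate hand angle minus reported aim. Back this up with about ten no-feedback cycles straight to the target after each exposure. Include a group that rests instead of cycling. Finally, washout feedback itself suppresses later adaptation, so before interpreting smaller relearning, compare it with a first-exposure group given matched normal-feedback practice.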